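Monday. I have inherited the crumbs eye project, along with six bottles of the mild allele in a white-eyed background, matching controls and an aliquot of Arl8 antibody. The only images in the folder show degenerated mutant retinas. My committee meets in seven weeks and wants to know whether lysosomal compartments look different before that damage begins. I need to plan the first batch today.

An Arl8 image reflects what the photoreceptor was handling before fixation. Light drives rhodopsin turnover, which probably loads the degradative pathway enough to expose this mutant's defect. So the result is largely decided in the incubator. My instinct was to protect white eyes with 300 lux, but that could leave me with two healthy-looking groups and no answer.

I will use 2,100–2,500 lux, metered where the vials stand, for 12 hours a day. The protection comes from the 12 dark hours, which keep this allele's retina intact for ten days. I cannot hurry things with constant light, because controls would form clusters too.

Adults will get five days of this at 25°C on food containing carotenoids. With lights on at 07:00, I will dissect at 13:00 and process the genotypes side by side.

Control slides come first. I want Arl8 in rows along the photoreceptors, close to the rhabdomere bases. No rows and few clusters would suggest turning the lamps up. Many large clusters would send me looking for excess light or a leak at night. Then I will check mutant rhabdomeres with phalloidin.

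I will outline lengthwise ommatidia on the phalloidin channel, using slices at least 1 µm apart, and detect Arl8 spots at least five standard deviations above each region's mean. Each stack's average size and intensity get divided by the control mean from that experiment. Counts and aspect ratios will not separate these genotypes, and stacks sharing a retina are not independent. Siblings kept dark should lose the increase.

The settings come from one laboratory and one allele, with no known minimum brightness, so batch one is a pilot. Another mutant would need its own, since some degenerate under weaker cycles. Even if I see bigger, brighter compartments, I cannot yet claim impaired degradation or a cause of degeneration.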